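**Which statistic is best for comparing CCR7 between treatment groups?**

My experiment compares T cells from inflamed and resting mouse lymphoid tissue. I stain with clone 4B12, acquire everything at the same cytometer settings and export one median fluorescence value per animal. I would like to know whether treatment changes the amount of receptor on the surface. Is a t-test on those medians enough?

**Best answer:** No test on those medians can separate receptor abundance from occupancy. Chemokine bound to CCR7, especially CCL19, interferes with 4B12, so the group with more ligand can read falsely low. This could account for your whole difference.

Repeat the measurement with two aliquots per animal in both groups, keeping the cells cold. Before adding antibodies, expose one to ice-cold 0.2 M acetic acid plus 0.5 M NaCl and the other to neutral buffer. Quench promptly in excess cold buffered medium and wash twice. Use the same panel and viability dye for both, each with its own fluorescence-minus-one control.

The effect has not held in every lab, so validate it with control cells preloaded with CCL19 on ice. Try roughly 15–60 seconds and keep the briefest exposure that brings staining back without compromising survival, lineage markers or unloaded cells' CCR7.

Report both background-subtracted medians within matched subsets, and test the group-by-wash interaction with aliquots paired by animal. A dim group that catches up suggests masking, while fading controls suggest damage. Follow up any leftover difference with permeabilized staining and mRNA.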